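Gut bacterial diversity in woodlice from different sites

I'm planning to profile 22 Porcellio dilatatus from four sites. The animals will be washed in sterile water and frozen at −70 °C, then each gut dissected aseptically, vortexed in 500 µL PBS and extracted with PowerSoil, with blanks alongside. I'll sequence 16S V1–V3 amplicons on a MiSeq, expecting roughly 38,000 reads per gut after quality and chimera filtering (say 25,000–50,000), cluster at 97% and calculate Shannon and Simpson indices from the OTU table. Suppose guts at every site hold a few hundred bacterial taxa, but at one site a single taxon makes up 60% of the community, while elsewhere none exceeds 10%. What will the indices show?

My first question is whether a gut with 25,000 reads compares fairly with one with 50,000. Missed taxa won't cancel exactly, but even at the lower depth a taxon at 0.1% yields about 25 reads. Those I'd miss lie around 0.01% or below, and a hundred of them contribute roughly 0.1 at most to Shannon and almost nothing to Simpson. Depth matters much more for richness than for these indices.

Extraction, primer and 16S copy-number biases won't cancel fully either, because the sites hold different mixtures. Still, making 60% look like 10% requires about thirteenfold under-recovery. A severe primer mismatch could do that, but nothing here suggests one, and an ordinary twofold bias leaves the taxon at 43–75%.

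Against those errors, the signal is large. A taxon at 60% puts the sum of squared proportions at 0.36 or more, whereas a 10% ceiling keeps it at or below 0.10.

I therefore expect both indices to show clearly lower diversity at the dominated site. Shannon, using natural logarithms, should be roughly 2–3 against 4–5 elsewhere, and Simpson, expressed as 1 − D, about 0.63 against 0.90 or more. The difference reflects lower evenness despite similar richness.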